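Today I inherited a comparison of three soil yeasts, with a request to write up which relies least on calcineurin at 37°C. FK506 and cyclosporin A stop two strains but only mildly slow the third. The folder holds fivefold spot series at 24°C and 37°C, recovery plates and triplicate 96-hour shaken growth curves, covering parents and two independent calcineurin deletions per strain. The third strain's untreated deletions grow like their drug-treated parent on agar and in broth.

A mild drug response arises either because a strain has little need for the target or because the drug leaves much of it working. Poor entry, efflux or too little binding partner could blunt both inhibitors at once, even at doses that stop relatives. In that case deletion is more damaging than treatment, and a mutant that looks passable on agar may still fail in liquid.

Here, removing the enzyme does no more harm than the drugs, and that holds in broth too. A deletion leaves no calcineurin to escape inhibition, so I can take the mild response at face value and do the usual analysis.

1. I will use the 48-hour photographs to count spots for each parent and both of its mutants, noting any complemented strains in the records.
2. I will convert n spots lost against the untreated parent to roughly a 5^n-fold reduction, allowing for any loss at 24°C. If colonies are merely smaller, I will report that.
3. I will tabulate the treated parents next to the untreated mutants so that readers can see the match. Any extra drug effect on a mutant gets noted as possible action on another target.
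4. I will compare the mutants across the three backgrounds to describe how far their needs differ.
5. I will score the plates returned to 24°C for 48 hours, reading regrowth as arrest and continued absence as probable death.
6. I will plot the liquid curves at both temperatures, with the spread among replicates, beside the plate scores.

My report will say that the third strain depends least on calcineurin for growth at 37°C in these media, and that the inhibitors gave a fair estimate of its modest requirement. I have no reason to request more experiments before writing it.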